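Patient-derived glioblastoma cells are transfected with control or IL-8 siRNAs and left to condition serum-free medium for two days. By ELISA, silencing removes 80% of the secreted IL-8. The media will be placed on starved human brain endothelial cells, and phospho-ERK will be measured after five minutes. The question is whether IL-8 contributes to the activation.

An 80% knockdown leaves a fifth of the IL-8, and a fifth of a large excess may be plenty. To see why, model the fractional response as R = C/(C + EC50), where C is ligand concentration and EC50 gives half-maximal activation.

Let x be C/EC50 in control medium and d the dilution factor. Control medium then gives R = x/(x + d), while knockdown medium gives R = 0.2x/(0.2x + d).

For illustration, take x = 100. At d = 1, the responses are 99% and 95%, which a blot cannot separate. At d = 20, they become 83% and 50%. At very large d, both approach baseline. The model is simplified, and other ERK activators can narrow the gap further.

It follows that the comparison belongs just below the control plateau. Locate that point by testing control medium undiluted and at 1:5, 1:20, 1:50 and 1:100, extending the series if necessary. A reasonable first guess is 1:20. Fix the dilution before replicating, and prepare both media identically in serum-free medium. Report undiluted results too, because a difference establishes a contribution only at the dose tested.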